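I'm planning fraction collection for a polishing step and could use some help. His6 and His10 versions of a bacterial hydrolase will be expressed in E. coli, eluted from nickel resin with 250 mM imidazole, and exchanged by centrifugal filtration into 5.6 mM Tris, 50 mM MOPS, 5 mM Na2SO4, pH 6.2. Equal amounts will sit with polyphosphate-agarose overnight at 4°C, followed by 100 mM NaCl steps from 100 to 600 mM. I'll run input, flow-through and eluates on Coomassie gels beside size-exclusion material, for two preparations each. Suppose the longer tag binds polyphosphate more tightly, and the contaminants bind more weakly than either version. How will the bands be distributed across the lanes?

The straightforward expectation is that contaminants emerge first, His6 next and His10 last, because tighter binding to polyphosphate takes more salt to disrupt.

Carried-over imidazole could interfere, since it is mostly protonated at pH 6.2 and would compete with the tags. However, two or three roughly tenfold exchanges reduce 250 mM to about 2.5 or 0.25 mM. That is small beside even your first 100 mM salt step, and both versions get the same treatment.

The input lanes should therefore show the hydrolase plus the nickel-purification contaminants. Those contaminants should appear mainly in the flow-through and earliest eluates, with little hydrolase in the flow-through if the resin is in excess. Each version will probably span two or three adjacent steps, with His10 running only about 0.5 kDa larger. The exact peak concentrations can't be predicted, so collect every step separately.

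The expected order holds: contaminants first, then His6, then His10 at higher salt, with the later hydrolase fractions showing one dominant band aligned with the size-exclusion material.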